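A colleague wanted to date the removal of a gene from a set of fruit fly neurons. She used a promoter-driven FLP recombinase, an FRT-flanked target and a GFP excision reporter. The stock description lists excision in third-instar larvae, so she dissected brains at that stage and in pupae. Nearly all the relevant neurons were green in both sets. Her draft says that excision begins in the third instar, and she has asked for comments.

Her images support only "by the third instar," and the stock description is likewise an upper bound. Mice offer a warning. The AMH-Cre driver commonly dated to embryonic day (E) 14–15 can switch on a ROSA26 reporter throughout the Sertoli population by E12.5, with protein disappearing roughly a day afterward. Finding its onset takes samples before E12.5.

That timing varies between labs and cannot predict hers. She should examine younger larvae, and embryos if necessary, until the lineage is unlabeled, then report the interval in which GFP appears. Protein loss needs its own staining series.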